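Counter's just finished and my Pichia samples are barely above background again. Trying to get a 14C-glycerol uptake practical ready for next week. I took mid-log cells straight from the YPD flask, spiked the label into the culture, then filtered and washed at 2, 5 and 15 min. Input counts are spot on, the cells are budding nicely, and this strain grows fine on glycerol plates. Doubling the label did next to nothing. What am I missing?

Your cells are almost certainly glucose-repressed. Mid-log YPD still contains plenty of glucose, which keeps glycerol uptake and metabolism turned down, whereas on glycerol plates the cells have time to adapt. Extra label won't overcome that.

Grow them overnight to mid-log in YNB with 1% glycerol, or wash YPD cells and give them three to four hours in it. Then wash twice in carbon-free buffer, such as 100 mM potassium phosphate at pH 6, because leftover glycerol would swamp the tracer. Resuspend at an OD600 of about 10, warm to 30 °C, and start with 0.1 to 1 mM glycerol carrying roughly 0.1 µCi per 100 µL sample. Filter at 0.5, 1, 2, 5 and 10 minutes.

Run washed YPD cells and heat-killed cells alongside. If only the glycerol-grown cells take up label, you have your answer and a good comparison for the practical.

If everything stays low, you may be losing label during washing, so use two quick ice-cold rinses and check that the filter retains the cells. Then check counting by spotting a known amount of label onto a filter carrying unlabelled cells, since liquid input counts won't reveal quenching there.

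As a fallback for next week, incubate glycerol-grown cells for 30 to 60 minutes and measure incorporation, which is much more forgiving. They will release some 14CO2, so use a trap or your designated hood.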